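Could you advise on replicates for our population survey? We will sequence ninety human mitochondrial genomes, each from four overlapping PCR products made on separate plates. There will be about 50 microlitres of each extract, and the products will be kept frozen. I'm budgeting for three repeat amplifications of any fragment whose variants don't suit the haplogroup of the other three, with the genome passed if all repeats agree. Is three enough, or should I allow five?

Before choosing a number, look at where the replicates fall. All of yours land on one component of a composite, though the verdict covers the whole. Replication reduces doubt only about what is replicated, and if the components can be mixed up independently, no number of repeats on one will establish the source of another.

In most of your conflicts the odd fragment will be foreign, and one fresh amplification will show it. The dangerous case is when the three agreeing products came from another person. Then three repeats, or five, will all match, and you will confidently pass a genome that is about three quarters wrong, with an apparently new combination of variants.

Spend the reactions across the genome. The misfit may be the only product from the correct sample, so both sides need retesting. You have ample DNA, so budget four PCRs per conflict, one for each fragment, all from the original extract. Leave the frozen products alone, because any exchange is already in them. Sequence the odd fragment completely, through its overlaps, and read lineage-diagnostic sites in the other three. Keep a reserve for full resequencing whenever the majority changes. Pass unusual variants as private only when both sides reproduce and fit one lineage, and check that the raw reads agree in the final overlaps.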